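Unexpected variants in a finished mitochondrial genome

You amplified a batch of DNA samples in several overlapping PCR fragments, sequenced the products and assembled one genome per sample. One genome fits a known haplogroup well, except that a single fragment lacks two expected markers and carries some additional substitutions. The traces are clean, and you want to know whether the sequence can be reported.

Each fragment passes through its own tube, so a swap can join two people's DNA in one assembly. The discordant fragment is usually the stray, but it may be the only piece from the correct sample. Repeating it alone would then reproduce its variants and leave most of the genome wrong.

Go back to the original extract, since stored products preserve swaps. Re-amplify and sequence that whole fragment, plus at least one other covering lineage-distinguishing sites. If only the discordant fragment changes, replace it entirely. If the other changes, resequence the whole genome.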